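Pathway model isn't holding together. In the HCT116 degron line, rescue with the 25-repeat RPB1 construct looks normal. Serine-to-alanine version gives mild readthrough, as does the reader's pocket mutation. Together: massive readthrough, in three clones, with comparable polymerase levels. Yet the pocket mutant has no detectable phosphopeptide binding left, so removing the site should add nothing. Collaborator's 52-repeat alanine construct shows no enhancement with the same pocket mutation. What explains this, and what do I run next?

My best bet is that the 25-repeat CTD is a sensitized background, making your double really a triple mutant: site, pocket and length. It has about half the normal repeats, so it can rescue alone yet leave little reserve for termination. Your mutations probably also aren't equivalent: the serine may recruit other factors, while the pocket may bind other sites or partners. A full-length CTD could buffer both losses.

Alternatively, the pocket mutant retains weak binding in cells, where multiple repeats and partners provide avidity that a peptide assay misses. The collaborator's construct could also differ in which repeats are substituted, or their cells may retain more endogenous RPB1.

Compare the construct sequences first. Then test 25 and 52 repeats, each serine or alanine, with and without the pocket mutation, in your line with identical backbones and tags. Confirm depletion and matched expression, and measure nascent downstream to gene-body signal by RT-qPCR at three or four affected genes, at your earliest fully depleted time point.

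If enhancement occurs only at 25 repeats, length is the explanation, and the pathway model should rest on the 52-repeat series. A double no worse than the stronger single there supports a shared pathway, though mild effects need good replication to exclude additivity. If enhancement occurs at both, separate contributions become more plausible, but look for differences between the labs' systems. Follow with spike-in reader ChIP normalized to Pol II. Further loss in the double suggests residual recruitment, whereas unchanged occupancy points toward a second factor. Blot the mutant reader too, since instability would impair its other functions.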